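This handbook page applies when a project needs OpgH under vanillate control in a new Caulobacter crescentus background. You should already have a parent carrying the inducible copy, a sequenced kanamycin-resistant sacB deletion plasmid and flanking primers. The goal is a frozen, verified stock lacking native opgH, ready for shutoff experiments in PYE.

1. Prepare M2G broth and agar with 0.5 mM vanillate. Construction can fail in PYE, perhaps through low osmolarity, although that cause remains unconfirmed.
2. Use them from transformation through final patching, because any stage might be the sensitive one. Vanillate stays necessary, since depletion also kills in M2G.
3. If about 24 candidates give no deletion, review the medium and complementation first. Extra screening rarely overcomes a yield near zero.
4. Transfer only verified strains to induced PYE. Normal growth there does not make it suitable for building further derivatives.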